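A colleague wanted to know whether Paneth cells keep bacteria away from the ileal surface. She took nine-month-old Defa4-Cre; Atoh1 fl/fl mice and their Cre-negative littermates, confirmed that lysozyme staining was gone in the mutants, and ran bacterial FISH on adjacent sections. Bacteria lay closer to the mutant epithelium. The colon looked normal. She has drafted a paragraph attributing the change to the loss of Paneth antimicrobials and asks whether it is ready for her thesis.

The attribution is premature, because these mice probably lack ileal goblet cells too. Atoh1 is required for Paneth, goblet, and enteroendocrine cells. Although this cross serves as a Paneth ablation model at 6–10 weeks, expect all three lineages to be depleted in the small intestine by roughly six months. Missing mucus could therefore explain her images. Lysozyme staining cannot reveal that loss, and the normal colon offers no reassurance, since the colon is spared.

She should stain the remaining sections for MUC2 and chromogranin A, using each animal's colon as a positive control. DCLK1 should be scored separately, because ileal tuft cells can develop without Atoh1. She should then compare counts per crypt-villus unit with those of the littermates. Evidence for the broader loss is thin and comes from TNF-overexpressing mice, so her own tissue must decide.

If several lineages are missing, the paragraph should describe small intestinal secretory cell loss. A Paneth claim requires repeating the FISH in young mutants with verified goblet and enteroendocrine populations, supported by an independent ablation method.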